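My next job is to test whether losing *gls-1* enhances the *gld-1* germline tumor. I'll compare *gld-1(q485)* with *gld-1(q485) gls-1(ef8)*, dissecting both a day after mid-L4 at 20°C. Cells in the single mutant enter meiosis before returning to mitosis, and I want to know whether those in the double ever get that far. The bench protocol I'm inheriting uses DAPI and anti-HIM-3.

I should score both strains with phospho-SUN-1, REC-8 and DAPI. HIM-3 staining is undetectable in the double even though its germ cells begin meiosis, so the inherited protocol could make me report enhancement to an entry block that isn't there. I'll use anti-pSUN-1 at 1:1000 and monoclonal anti-REC-8 at 1:20. Moving proximally from the tip, I'll count entry when a band of pSUN-1-positive nuclei accompanies crescents and weaker nucleoplasmic REC-8. Stray positive nuclei won't count. I'll measure tumor size separately and reserve "blocked" for gonads with nucleoplasmic REC-8 throughout and no meiotic morphology or staining.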